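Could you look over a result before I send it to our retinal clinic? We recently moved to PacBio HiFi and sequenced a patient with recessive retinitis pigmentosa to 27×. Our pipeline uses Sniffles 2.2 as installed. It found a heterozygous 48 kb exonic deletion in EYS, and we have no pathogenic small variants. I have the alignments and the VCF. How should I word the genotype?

Writing "carrier" now could mislabel someone with two damaged alleles. Sniffles applies its depth filter to events over 50 kb in HiFi data too, and may have discarded a larger second deletion. Write "undetermined" until you have plotted copy number, 2 × binned depth ÷ diploid baseline, across EYS and a few flanking megabases. Rerun with `--long-del-coverage 1.5`, verify additions against depth and junction reads, and phase any pair. Read large gains from the plot, since retuning and realigning may never call them. The supporting evidence is limited and Nanopore-based, so include a known HiFi positive.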